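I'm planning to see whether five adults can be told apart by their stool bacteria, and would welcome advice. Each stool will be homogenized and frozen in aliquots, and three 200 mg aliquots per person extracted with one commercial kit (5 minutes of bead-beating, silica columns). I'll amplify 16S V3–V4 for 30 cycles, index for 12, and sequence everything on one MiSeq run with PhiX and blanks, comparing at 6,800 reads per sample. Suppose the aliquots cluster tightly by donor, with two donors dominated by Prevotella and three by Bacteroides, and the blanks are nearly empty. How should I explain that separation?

Your profiles reflect both the bacteria present and how well their DNA is extracted and amplified. Kits do differ in lysis efficiency, particularly for tough Gram-positive cells, but every aliquot here receives the same bead-beating protocol. To create this split, extraction would have to favour Prevotella enormously in some stools and Bacteroides in others. Both are readily lysed Gram-negative organisms, so that is implausible. Shared bias could inflate both relative to tougher taxa, but it evidently has not hidden the donor differences.

Contamination is also a poor explanation, given high-biomass stool and nearly empty blanks. Your 6,800 reads are ample for differences among dominant genera.

I would explain the separation as real differences in bacterial composition among the five donors' stools, much larger than the technical variation between aliquots. Prevotella-rich and Bacteroides-rich communities are a familiar pattern in adults, and differences in other taxa and sequence variants can separate donors within each group. Report the proportions as relative abundances obtained with this protocol. Since the aliquots come from one stool per person, showing that these signatures persist would need samples from other days.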